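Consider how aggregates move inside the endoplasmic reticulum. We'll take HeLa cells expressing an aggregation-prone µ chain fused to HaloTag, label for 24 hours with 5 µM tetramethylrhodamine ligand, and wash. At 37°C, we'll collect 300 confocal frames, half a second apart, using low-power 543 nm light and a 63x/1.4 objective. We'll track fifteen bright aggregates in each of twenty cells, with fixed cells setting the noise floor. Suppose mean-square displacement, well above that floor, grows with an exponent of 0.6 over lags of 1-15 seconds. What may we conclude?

An exponent of 0.6 means that mean-square displacement rises about fivefold between 1 and 15 seconds, where free diffusion would give fifteenfold. I first ask whether the fixed cells capture the live localisation error, since fixation changes brightness and background and removes motion blur. An uncorrected constant offset does flatten a log-log plot. But to turn ordinary diffusion into this result, it would have to supply roughly 70% of the measured value at one second. With bright objects moving well above the floor, I doubt that the mismatch approaches that.

Could bleaching spoil the tracks? It need not be equal in live and fixed cells, so I can't assume it cancels. Still, tetramethylrhodamine is fairly photostable, the power is low, and each aggregate carries many dyes. Even losing half the signal would only about double the photon-limited localisation variance, which should remain small against these displacements.

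What the fixed cells lack altogether is movement of the ER itself. A live aggregate's track combines motion within the lumen with motion of its enclosing membrane, and a bright aggregate may fill or distend that compartment. This contribution could be substantial over seconds. It leaves the measured motion real, but limits what I can say about its cause, because tubule geometry, transient tethering and a viscoelastic environment can all give similar exponents.

I would conclude that these bright aggregates move subdiffusively over 1-15 seconds, consistent with hindered motion, and that neither noise nor bleaching is a likely explanation. Sustained directed transport does not dominate at those lags. The exponent alone does not identify the hindrance, measure luminal viscosity or describe smaller, dimmer species. To separate movement within the ER from movement with it, I would track the aggregates against an ER marker in a second colour.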